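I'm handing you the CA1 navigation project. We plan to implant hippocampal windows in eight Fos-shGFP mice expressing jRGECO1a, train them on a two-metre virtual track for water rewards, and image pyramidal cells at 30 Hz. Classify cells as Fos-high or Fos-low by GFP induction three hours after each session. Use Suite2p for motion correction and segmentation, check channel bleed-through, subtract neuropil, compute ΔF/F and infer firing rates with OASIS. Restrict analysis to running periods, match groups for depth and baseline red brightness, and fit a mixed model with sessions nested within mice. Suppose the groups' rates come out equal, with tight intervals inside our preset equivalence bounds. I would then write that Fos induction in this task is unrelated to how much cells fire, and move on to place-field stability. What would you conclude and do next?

Equal inferred rates would mean equal firing only if a spike produced the same measured signal in both groups, so I want to check that first. Green fluorescence leaking into the red channel could raise the baseline of Fos-high cells and shrink their ΔF/F, but the bleed-through check covers that. Depth matching and neuropil subtraction deal reasonably with optical differences, and both groups share the same animal's running behaviour.

Matching red brightness reassures me less. Brightness mixes indicator concentration, resting calcium and unresponsive protein, and it does not tell me the size of the transient per spike. OASIS returns deconvolved fluorescence, without an independent spike scale. In CA1, jRGECO1a reports bursts much better than isolated spikes, so cells with similar bursting could differ substantially in total firing and still look alike. Would that error be shared equally? I cannot assume so, because Fos induction itself depends on calcium entry. Sorting by Fos may also sort by burstiness, buffering or calcium influx per spike. Tight intervals would leave that bias untouched.

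The time windows also differ. Fos integrates activity through reward consumption, pauses and the period after the session, whereas the analysis keeps only running. That restriction suits place fields, but it limits what I can say about firing overall.

I am fairly sure the proposed sentence risks overstating the result, although I cannot tell whether a firing difference is actually hidden. I would make two changes. First, I would write that deconvolved calcium activity during running was equivalent within the preset bounds, leaving the relationship with spike rate open. Second, before making any claim about firing, I would obtain juxtacellular recordings during imaging from identified Fos-high and Fos-low cells, to test whether isolated spikes and bursts are recovered equally. Place-field stability work can proceed meanwhile, without treating firing rate as an excluded explanation.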